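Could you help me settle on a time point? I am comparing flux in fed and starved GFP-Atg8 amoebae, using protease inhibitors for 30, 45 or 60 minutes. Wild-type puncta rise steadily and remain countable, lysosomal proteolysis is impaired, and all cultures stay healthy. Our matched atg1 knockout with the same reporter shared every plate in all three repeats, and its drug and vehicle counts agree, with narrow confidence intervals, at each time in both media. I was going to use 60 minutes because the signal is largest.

Use 60 minutes, as you planned. Picking the strongest wild-type signal goes wrong when the inhibitor has begun to produce puncta independently of autophagy, which shows up as a drug response in cells unable to form autophagosomes. Your knockout shows no such response at that exact time in either medium, so you have no reason to shorten the treatment or run another pilot.

For each repeat and medium, find the mean wild-type puncta per cell with inhibitors and with vehicle, then calculate log2(inhibitor mean/vehicle mean). Zero indicates no detectable flux, and one indicates a doubling of puncta. Compare fed with starved cells using these values, paired by repeat, so that the independent experiments are your replicates.

Show both means and their difference beside the ratio. Starvation may raise the baseline, which would shrink the ratio for the same number of added puncta. Describe the outcome as relative flux, since some degradation may continue during treatment. You can do all of this with the counts you already have.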